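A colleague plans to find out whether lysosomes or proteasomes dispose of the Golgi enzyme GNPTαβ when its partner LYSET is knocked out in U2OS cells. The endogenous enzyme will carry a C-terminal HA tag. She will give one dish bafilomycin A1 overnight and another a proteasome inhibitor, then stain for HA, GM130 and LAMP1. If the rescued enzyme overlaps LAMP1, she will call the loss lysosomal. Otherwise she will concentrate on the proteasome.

The overnight bafilomycin dish is being asked to rule lysosomes out, which it cannot do. After long treatment, poorly retained GNPTαβ can stain in the Golgi instead of lysosomes. That rests on unquantified staining in one line, so her cells may behave differently, but she should test delivery without the drug.

She should first blot untreated wild-type and knockout cells for HA, using long exposures to find small fragments. Most important, she should isolate lysosomes from both and blot for precursor, mature enzyme and fragments. Parallel cultures need 24 hours of E64d, leupeptin and pepstatin A before both isolation and staining, since digestion can leave untreated lysosomes looking empty. Cells lacking GNPTαβ will expose antibody background near the Golgi.

Is this sure to work? No. Even with inhibitors, the enzyme can stay undetectable in lysosomal fractions.

She should accept lysosomal delivery if inhibitors reveal lysosomal staining, or if knockout lysosomes hold extra enzyme or fragments in either arm. Otherwise she should leave the route open, without crediting the proteasome by default.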